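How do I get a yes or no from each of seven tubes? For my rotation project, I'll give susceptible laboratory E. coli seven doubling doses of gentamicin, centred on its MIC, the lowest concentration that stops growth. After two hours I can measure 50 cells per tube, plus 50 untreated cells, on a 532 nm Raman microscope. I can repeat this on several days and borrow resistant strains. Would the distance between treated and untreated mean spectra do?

That distance understates the response. In this strain, gentamicin shifts cells in opposite spectral directions, and around half look unchanged near the MIC.

Look at individual cells first. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract that day's untreated mean. Plot treated and untreated cells on the first two principal components, separately for each dose and day.

If treated cells spill beyond the controls on both sides, try voting. Using 15 seconds per cell, build a library with untreated cells labelled "no effect" and cells at inhibitory doses labelled "effect". Train a radial-kernel support vector machine on the full, control-subtracted spectra. For each new tube, measure five treated cells and five controls, classify the treated cells, and accept the majority. In this strain the vote flips around the MIC and is nearly always right, except just below it.

Whether that gives better calls than your distance is unsettled. Run both on days withheld from training, include the resistant strains, and keep whichever agrees better with growth tests.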